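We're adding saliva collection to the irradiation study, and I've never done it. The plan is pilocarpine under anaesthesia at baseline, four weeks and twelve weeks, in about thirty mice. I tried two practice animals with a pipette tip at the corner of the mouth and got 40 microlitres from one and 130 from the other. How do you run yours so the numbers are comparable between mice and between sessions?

I'd collect into preweighed swabs for a fixed time and measure by weight, since a pipette misses whatever pools or is swallowed. That could explain much of your spread.

1. Fast mice for two hours with water available, and test at the same time of day.
2. Weigh each mouse, give ketamine/xylazine (typically 100/10 mg/kg IP, subject to your protocol), and keep it at 37°C. Avoid switching anaesthetics, which changes flow.
3. Ten minutes later, inject pilocarpine subcutaneously. Start at 0.5 mg/kg, using aliquots from one batch.
4. Lay the mouse on its side, head slightly down to protect the airway.
5. Collect for 15 minutes from injection, changing swabs before they saturate.
6. Return swabs to their preweighed, capped tube and reweigh on an analytical balance. One milligram is about one microlitre.
7. Give warm saline and monitor recovery.

Report output per gram of body weight and as a percentage of each mouse's baseline, keeping raw values because irradiated mice may lose weight. Use one blinded operator and mix irradiated and sham animals in every session.

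First, test four spare mice twice, a week apart, aiming for agreement within roughly 20%. If flow stays erratic, check injection leakage and anaesthetic depth, then try 1 mg/kg. For protein analysis, use capillaries instead, because swabs retain protein.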